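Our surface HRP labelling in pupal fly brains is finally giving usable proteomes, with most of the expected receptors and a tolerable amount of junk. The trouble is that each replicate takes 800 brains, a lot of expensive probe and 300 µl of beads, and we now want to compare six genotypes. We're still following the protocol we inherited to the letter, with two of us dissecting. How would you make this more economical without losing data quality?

I'd run one scale-down experiment before starting the genotypes, concentrating on brain number because dissection is your biggest cost. Inherited amounts are often generous, but your driver's coverage determines how low you can go.

Label one normal batch and divide the lysate into duplicate portions equivalent to 200, 100 and 50 brains. Use the remaining 100 first to titrate beads, trying 2, 4 and 8 µl per 25 brains against your current ratio of about 9 µl. Blot the flow-throughs and choose the smallest amount that depletes the smear, with a little margin. Then enrich the larger portions at that ratio and run MS with matched negative controls. Judge them against your existing data by recovery of weaker receptors, separation from intracellular contaminants and duplicate agreement. Work one step above where quality drops, since split lysates hide biological variation.

Save probe by reducing volume first, keeping concentration and timing unchanged and the brains freely moving. Then test half, quarter and tenth concentrations on about ten brains each, imaging streptavidin staining to check the deep neuropil. Co-stain for the HRP fusion's tag, since the usual 500 µM can label matrix micrometres from the enzyme and less probe may keep labelling more local. Confirm that the weaker receptors survive before adopting a lower dose. If you use BxxP, don't substitute ordinary biotin-phenol, which enters cells and allows labelling in the secretory pathway.

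At lower input, use low-binding tubes, small lysis volumes and on-bead digestion, keeping the stringent washes. Fewer beads should also reduce background and streptavidin peptides. Six genotypes in triplicate fill an 18-plex TMT set without controls, so I'd use two sets, each with two replicates per genotype, negatives and a pooled bridge. Label-free DIA is a good alternative if your facility handles low inputs well. Shared negatives are reasonable when backgrounds and stages match, but keep at least three biological replicates.

Label, quench and snap-freeze small batches as you dissect, then pool them later, spreading every genotype across both dissectors and several days. Check HRP expression in each genotype first, since a mutant with fewer labelled cells may need more brains.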